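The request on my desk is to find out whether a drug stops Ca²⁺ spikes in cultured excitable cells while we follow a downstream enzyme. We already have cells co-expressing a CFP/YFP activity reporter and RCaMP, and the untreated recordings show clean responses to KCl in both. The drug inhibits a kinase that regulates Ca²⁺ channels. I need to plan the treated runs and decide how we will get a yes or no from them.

What matters most is whether I could see a weakened spike. Occupancy at Ca²⁺ concentration C is roughly Cⁿ/(Kdⁿ + Cⁿ). Taking a Hill coefficient n of 2, a rise from 50 to 150 nM spans about 2% of an early RCaMP's range (Kd near 1 μM), but 40% of YC-Nano50's (Kd about 50 nM). RCaMP could therefore look flat during real spikes and still respond well to ionomycin. I'll plan on both indicators.

1. I'll keep the activity reporter and RCaMP together in one set of dishes.
2. I'll give sister dishes YC-Nano50 and RCaMP. The activity reporter stays out because YC-Nano50 needs the same channels.
3. I'll apply identical KCl pulses to both sets, with and without drug, and include buffer-only exchanges. Imposed pulses are safer because kinase inhibitors can disrupt spontaneous oscillations. The drug goes in before the first pulse and returns with every wash.
4. I'll record the background-subtracted yellow/cyan ratio and RCaMP intensity, each relative to baseline. Both must follow every drug-free pulse.
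5. I'll call spikes from YC-Nano50 in both conditions, accepting only reversible rises that match the pulses and exceed the buffer-only changes.

A response in YC-Nano50 alone means that spikes persist unseen by RCaMP, and I'll specify that this comes from parallel cells. If both are silent, I'll check that YC-Nano50 has room to rise from rest before reporting no detectable spikes. Any Ca²⁺-dependent activity beside a flat trace should send me back to my detection limit.

Matching YC-Nano50 peaks won't prove equal amplitudes, because it saturates and buffers Ca²⁺, so RCaMP stays to distinguish larger rises. Support for this approach is narrow and uncalibrated, which makes my own paired traces important. They still won't quantify shrinkage or exclude off-target effects or direct interference with RCaMP. If RCaMP clearly resolves spikes in every condition, I can drop the second indicator.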